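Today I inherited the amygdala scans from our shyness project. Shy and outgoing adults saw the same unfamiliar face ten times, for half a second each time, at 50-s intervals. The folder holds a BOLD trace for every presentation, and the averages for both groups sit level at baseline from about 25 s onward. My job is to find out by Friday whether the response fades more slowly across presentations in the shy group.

My first thought is to fit a slope across presentations. Before I do, could anything besides habituation make the later peaks smaller?

If the faces had been flashed in rapid blocks, I would worry about undershoots piling up. Each would subtract from the responses that followed, so whichever group had the shallower undershoot would look more persistent. I would then need the post-block offset as well as the early and late amplitudes.

These faces came 50 s apart, though, and both groups' traces have settled halfway through that interval. No negative tail remains when the face returns. I can take each peak at its measured size and skip offset matching.

I will scale each trial to its own prestimulus baseline, choose one peak window from the pooled trace, and regress amplitude on presentation number for each person. Then I will compare slopes between groups with a confidence interval, reporting first-trial amplitudes too. If the groups start alike and the shy group's slope is reliably less negative, I will describe that as slower habituation.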